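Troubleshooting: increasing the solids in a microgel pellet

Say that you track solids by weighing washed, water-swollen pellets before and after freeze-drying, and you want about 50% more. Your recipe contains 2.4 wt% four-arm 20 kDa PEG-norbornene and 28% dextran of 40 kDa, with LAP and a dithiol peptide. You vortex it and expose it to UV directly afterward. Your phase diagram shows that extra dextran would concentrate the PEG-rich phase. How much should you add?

Change the PEG instead. Extra dextran moves the equilibrium PEG-rich endpoint, but pellets from freshly vortexed mixtures do not follow that endpoint. Their polymer content climbs in a straight line with the PEG concentration of the whole mixture, so you could shift the endpoint considerably and weigh out much the same solids.

For a gain of about half, double overall PEG to 4.8 wt%, staying inside the two-phase region. Scale the peptide with it to preserve the thiol:norbornene ratio, and leave the LAP concentration and exposure alone. Wash out the dextran and salts, swell overnight in deionized water and pack with your usual spin. Dry mass divided by wet mass should be around 1–2%, since the wet mass includes water between particles.

If repeat batches disagree, look at how long each tube stands before exposure. A long pause can increase solids, so use one short, timed interval throughout.

To refine the recipe, make batches at 2.4, 3.6 and 4.8% PEG, fit solids against those concentrations and take your working concentration from the line.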